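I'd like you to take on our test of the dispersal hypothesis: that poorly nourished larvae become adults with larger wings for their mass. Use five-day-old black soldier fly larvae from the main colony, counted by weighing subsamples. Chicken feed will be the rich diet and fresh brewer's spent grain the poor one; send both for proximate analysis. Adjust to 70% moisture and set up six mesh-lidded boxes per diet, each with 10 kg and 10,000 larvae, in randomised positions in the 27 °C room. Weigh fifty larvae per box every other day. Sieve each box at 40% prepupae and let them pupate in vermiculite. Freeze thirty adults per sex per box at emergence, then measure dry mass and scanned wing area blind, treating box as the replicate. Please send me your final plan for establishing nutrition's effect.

Between the feed and the final wing measurement lie two questions: what else the diet changes inside a box, and which larvae become the measured adults.

Counting by weight introduces some density error, but it should be small and similar across diets. Spent grain can be rich in protein, although its fibre limits usable energy, and proximate analysis with the growth curves will show whether it is effectively poorer. Freezing at emergence prevents reserves being spent unevenly, while dry mass removes differences in water content, provided the wings have expanded as normal scanning requires.

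Much of the feed's energy becomes heat. Ten thousand larvae and their microbes in 10 kg of wet substrate can warm it well above the room, by roughly ten degrees or more at peak feeding. Digestible chicken feed and porous, fibrous grain are unlikely to produce or shed heat equally. Cooler development commonly gives flies larger wings for their mass, so cooler grain boxes could mimic the predicted nutritional response. Randomised positions cannot correct this because the heat travels with the treatment.

Sieving at 40% prepupae creates a second problem. If only those prepupae continue, the slower majority is discarded, and if everything moves to vermiculite, the remaining larvae are starved before they finish feeding. Taking the first thirty adults of each sex narrows the sample further. A common threshold does not make this harmless, since poor food may spread development out and leave the most undernourished individuals unmeasured.

The final plan keeps the diets, replication and measurements, with two changes. First, log substrate temperature in every box and hold both diets to a common profile using shallow beds and adjustable cooling. Second, harvest prepupae repeatedly while the remaining larvae keep feeding, drawing the thirty adults per sex proportionally across the whole emergence period. Temperature confounding is a likely and serious risk, while the size of the sampling bias is less certain. With both controlled, nutrition becomes a reasonably secure explanation.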